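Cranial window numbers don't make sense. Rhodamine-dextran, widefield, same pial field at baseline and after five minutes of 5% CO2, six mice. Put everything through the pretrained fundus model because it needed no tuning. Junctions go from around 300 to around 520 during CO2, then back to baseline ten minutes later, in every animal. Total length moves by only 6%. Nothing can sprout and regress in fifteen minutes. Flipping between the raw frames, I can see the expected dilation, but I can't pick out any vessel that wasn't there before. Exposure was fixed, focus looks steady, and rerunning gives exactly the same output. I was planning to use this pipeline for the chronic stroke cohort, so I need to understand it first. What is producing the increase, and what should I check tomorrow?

The likeliest cause is that dilation pushes your larger vessels beyond the widths the fundus model learned. It then segments them as two edges or a band with holes, and skeletonisation turns these into ladders and small loops. Short rungs add many junctions but little length, and identical reruns only show that the error is deterministic.

Tomorrow, overlay the mask, skeleton and junctions on one baseline and CO2 pair, and see where the extra points fall. Zoom in on the widest vessels first, since the overlay can look fine at full field. Each should have one centreline and one marker per real fork.

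- If they lie inside wide vessels, the mask is splitting. Downsample both frames twofold and rerun, which should shrink the difference if width is responsible. Fill small holes, with a size limit that spares real vascular loops.
- If they sit on short stubs along vessel walls, rough edges are producing spurs. Smooth the mask, prune terminal branches shorter than the local vessel diameter, and merge clustered junctions.
- If they occur where vessels run close together or cross, dilation is fusing neighbours. Tighten the threshold and correct crossings by hand.
- If they follow faint, real vessels, increased plasma volume has lifted these above the detection threshold. This fits less well with your inspection and the small length change, but stretch the baseline contrast to check.

Also look for saturated pixels, since dilated vessels get brighter at fixed exposure. Then count junctions blind in a few matched regions, including the widest vessels, because the baseline of 300 may be inflated too.

I wouldn't use the pipeline for stroke yet, since collateral dilation could masquerade as angiogenesis. Your CO2 pairs make an excellent validation set: a sound pipeline should report larger diameters with nearly unchanged junction counts. Tune on three mice, test on the other three, and freeze the settings.

If cleanup fails, fine-tune on annotated pial images covering both states, or train an ilastik classifier. You can also count by hand, or use length once you have checked it against manual tracing. For the cohort, register sessions and track individual segments, and use two-photon imaging if you need to measure capillary sprouting.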